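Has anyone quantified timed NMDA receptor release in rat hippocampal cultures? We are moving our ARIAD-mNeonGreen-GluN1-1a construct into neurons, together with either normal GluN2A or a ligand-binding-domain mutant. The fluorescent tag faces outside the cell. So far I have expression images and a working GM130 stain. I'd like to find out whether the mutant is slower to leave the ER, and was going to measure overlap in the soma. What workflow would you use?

Somatic GM130 overlap is the customary choice, but it reports export only if receptors pile up in the Golgi. In HEK293 cells, GluN1/GluN2A can be on the surface within an hour while that overlap never budges, so a healthy receptor resembles a trapped one. GluN1/GluN3A does pile up. A flat trace doesn't prove Golgi bypass, since quick passage or a small exported pool would look the same.

Support for this is thin, reports conflict, and neurons may behave differently. Pilot both readouts, with surface delivery as your likely endpoint.

1. Leave the ARIAD tag on GluN1-1a, because tagged GluN2A can escape without ligand. Start with one part GluN1 plasmid to two parts GluN2A.
2. Take the HEK293 conditions as a first guess: about 24 hours of expression, then 1 µM ligand. Sample wild type at 0, 30, 60 and 120 minutes.
3. Fix in 4% paraformaldehyde for seven minutes. Keeping membranes intact, label with anti-mNeonGreen and a secondary of another color, then fix again.
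4. Permeabilize sister coverslips for GM130 and calculate mean green inside the Golgi mask over mean green outside. Add GluN1/GluN3A at 0 and 30 minutes as a positive control.
5. Now make the decision that matters most. If that control rises while wild-type GluN1/GluN2A stays flat yet appears on the surface, use surface staining, at 60 minutes if your pilot agrees. Use overlap only if your own wild type clearly rises.
6. For the surface comparison, divide background-corrected antibody signal by native green fluorescence for each whole neuron and scale to released wild type. Collect 50 or more cells per condition over separate transfections, including no-ligand groups.
7. Test the logged ratios with genotype and ligand as factors.

Untreated neurons should be essentially unstained. Tagged GluN1 alone may not be, because it can pair with endogenous subunits. Before blaming ER exit for any deficit, check internalization by antibody uptake.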